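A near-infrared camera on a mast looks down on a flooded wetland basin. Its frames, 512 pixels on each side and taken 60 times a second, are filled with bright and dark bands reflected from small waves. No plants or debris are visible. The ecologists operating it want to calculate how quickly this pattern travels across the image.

Brightness follows surface slope, so waves of spacing λ give I(x + λ) ≈ I(x). Kanade-Lucas-Tomasi tracking minimizes E(d) = Σ[I(x + d, t + 1) − I(x, t)]² over a window. For small windows, E(d + λ) ≈ E(d), so deformation can favour the wrong crest. Many irregular waves together rarely repeat, so enlarge the window from 31 to about 129 pixels square. Coarse pyramid levels make distant minima reachable, so use one level. Deformation also spoils retracing, so permit 8 pixels of forward-backward error. These numbers are rough empirical choices, so check overlaid tracks for jumps.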